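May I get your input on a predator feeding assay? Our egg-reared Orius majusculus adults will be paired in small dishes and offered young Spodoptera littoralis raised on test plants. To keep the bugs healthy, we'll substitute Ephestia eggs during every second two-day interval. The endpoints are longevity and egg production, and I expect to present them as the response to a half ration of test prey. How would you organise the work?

Build it around counting the larvae that disappear. Your bugs will take only about a third as many in each larval interval as bugs without eggs, leaving them well short of a half ration.

Begin with two or three cycles of your rotation, continuous larvae, and larvae without predators, all equally overstocked. Continuous feeding should produce clearly greater losses than the predator-free dishes. Deduct background losses, work out removal per surviving bug per larval interval, and divide the rotation's figure by the continuous one.

Halve that quotient for a first approximation of relative intake, so that 0.3 becomes 15%. Treat this as an untried estimate, particularly as larvae can vanish without being eaten.

Carry continuous larvae into the main assay as the worst case. Also rotate eggs with no prey, beginning half the dishes on each. If those bugs survive and match your rotation group, the larvae provide no detectable benefit.

Write "half ration" only if your quotient is close to 1. Otherwise, present the endpoints against measured removal.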